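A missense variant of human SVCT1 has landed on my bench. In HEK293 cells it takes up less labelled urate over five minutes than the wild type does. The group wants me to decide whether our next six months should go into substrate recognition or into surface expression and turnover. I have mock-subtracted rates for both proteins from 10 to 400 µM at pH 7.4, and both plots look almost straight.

Most people would fit both curves and see which constant moved. These slopes give me only Vmax/Km, though, so I could be choosing our project from fitting noise.

I need millimolar urate, which dissolves at pH 10. I shouldn't mark down the expected activity because half becomes dianion, or add a stress penalty. Wild-type SVCT1 keeps roughly its full urate uptake there for five minutes. The evidence is limited, and my variant needs its own check.

I'll measure both proteins and mock cells with 10 µM tracer in sodium-matched buffers at pH 7.4 and pH 10, the latter containing 20 mM CAPS. For each protein, I want a mock-subtracted clearance ratio near one, a reasonably tight confidence interval, intact cells and linear uptake. Then I'll extend to 1.5 mM and fit v = Vmax × S/(Km + S).

A higher Km would favour studying recognition, and a lower Vmax would favour expression or turnover. These are only pH 10 leads, and wild-type Km already sits near my ceiling. If the fits stay ambiguous, I'll measure surface expression before we commit.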